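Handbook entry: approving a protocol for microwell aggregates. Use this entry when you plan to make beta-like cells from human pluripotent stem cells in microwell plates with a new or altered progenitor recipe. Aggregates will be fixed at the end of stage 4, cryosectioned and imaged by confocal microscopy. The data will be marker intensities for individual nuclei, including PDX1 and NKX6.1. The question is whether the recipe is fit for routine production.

It is common to approve a recipe when its sections are full of PDX1+/NKX6.1+ nuclei, but doing so can cost the entire differentiation. In at least one protocol lacking BMP inhibition, these nuclei also contain the intestinal factor CDX2, and the cells give very little C-peptide+ output.

1. **Stain PDX1, NKX6.1 and CDX2 on the same section.** Adjacent sections cannot reliably show that the markers share a nucleus. Process definitive endoderm alongside as the negative control.

2. **Divide triple-positive nuclei by all PDX1+/NKX6.1+ nuclei.** Do not score total CDX2 area. Productive cultures can contain CDX2+ cells, most of them lacking NKX6.1.

3. **Induce live sister aggregates and score NEUROD1 and NKX2.2 after three days.** Use the induction intended for production. No threshold has been established for step 2, so it needs this functional partner. A scarcity of endocrine cells before induction is not evidence of quality.

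4. **Continue some aggregates and count C-peptide+/NKX6.1+ cells.** This is the product you need. If there are enough, approve the recipe now, irrespective of CDX2.

5. **If induction is poor and co-expression is low, investigate other causes.** Begin with the induction recipe, because progenitors with little CDX2 can still fail.

6. **If induction is poor, co-expression is high and the recipe has no BMP inhibitor, add 50 ng/mL Noggin throughout stages 2–4.** In the protocol where the problem is known, this retains the progenitor markers, lowers CDX2 and improves endocrine yield, although not necessarily in full. Do not substitute 100 nM LDN193189 at stage 2 alone, which lowers CDX2 there without improving output.

7. **Grow a plate with the original recipe in parallel.** Noggin acts differently across lines and protocols, and at stage 2 it sometimes reduces progenitor formation.

8. **Repeat steps 1–4 on both plates.** Select the recipe with the greater C-peptide+/NKX6.1+ yield, and put it into production if that yield meets your needs.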